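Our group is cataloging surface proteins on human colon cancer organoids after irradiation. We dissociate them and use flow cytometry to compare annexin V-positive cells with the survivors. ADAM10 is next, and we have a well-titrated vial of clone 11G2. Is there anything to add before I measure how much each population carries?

Yes, add an antibody recognizing a different extracellular part of ADAM10. Dying T cells lose nearly all 11G2 staining despite greater ADAM10-dependent shedding, probably because exposed phosphatidylserine leaves the epitope too close to the membrane. Your organoid cells may behave likewise, so 11G2 alone cannot compare amounts.

Verify the new antibody using knockout cells and surface biotinylation of both sorted populations. Stain cold and unfixed, exclude leaky cells, and calculate apoptotic over live signal after background subtraction. Comparable drops support true loss, while a much steeper 11G2 drop suggests a hidden epitope.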